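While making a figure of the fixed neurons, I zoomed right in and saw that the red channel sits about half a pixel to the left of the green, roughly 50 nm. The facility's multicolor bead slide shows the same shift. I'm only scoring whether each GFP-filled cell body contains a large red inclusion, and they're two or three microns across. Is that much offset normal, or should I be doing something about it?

That's normal, and you don't need to correct it for this scoring. A 50 nm shift is typical of residual chromatic aberration or slight filter misalignment, and seeing it on the beads confirms that it comes from the microscope. At about 2% of an inclusion's diameter, it won't change which cell body an inclusion belongs to.

Carry on scoring, and use the images as they are for the figure. Keep the bead image with your data in case you later want to measure colocalization of tiny puncta, when you could use it to register the channels.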